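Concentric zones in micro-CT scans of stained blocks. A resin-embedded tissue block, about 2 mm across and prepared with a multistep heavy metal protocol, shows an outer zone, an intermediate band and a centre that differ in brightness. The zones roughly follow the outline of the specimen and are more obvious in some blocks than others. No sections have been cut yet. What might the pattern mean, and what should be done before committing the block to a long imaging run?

The likeliest explanation is uneven stain penetration. Zones that follow the specimen outline suggest diffusion fronts, and three zones could mean that different reagents reached different depths.

- If the centre is dim, suspect incomplete penetration of osmium, thiocarbohydrazide or a later metal. A dense band below the surface is particularly common when osmium and ferrocyanide are mixed. Next time, apply them separately, lengthen incubations with agitation, or reduce one dimension to 1 mm or less.
- If the rim is pale or the middle band is brightest, consider a separate ferrocyanide bath, which can remove osmium from the surface inward, or precipitation where incoming reagent met residues of the previous one. Check incubation times and extend the washes. At this size, 90 minutes of ferrocyanide can leave a gradient, while days at room temperature can damage the rim. Follow a validated 2 mm protocol, such as one using 17 to 22 hours followed by more osmium.
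- If a bright edge fades smoothly inward, beam hardening may be responsible. This needs a scan correction, and the block may be fine.

Start by comparing radial intensity profiles from similarly sized blocks scanned with identical settings. Sharp steps at a consistent depth favour chemistry, as do differences that track staining batches. If it remains unclear, rescan at higher voltage with more filtration and beam hardening correction. Real boundaries will stay put.

Before the long run, cut through the centre of a sibling block with the same pattern, or expose all three zones in an expendable part of this one. Examine each by EM without post-staining, at your intended voltage, pixel size and dose. Look for continuous membranes, precipitate, cracks and charging. Also try a few hundred consecutive cuts, since micro-CT cannot establish that the centre is well fixed or infiltrated.

If the weakest zone cuts cleanly and shows the structures you need, go ahead. Otherwise, choose a more uniform block or restrict imaging to the good zone. Restaining a cured block is impractical, but a pale, well preserved core may still be usable as post-stained sections. For the next batch, scan a spare sample after each metal step to see where the bands first appear.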